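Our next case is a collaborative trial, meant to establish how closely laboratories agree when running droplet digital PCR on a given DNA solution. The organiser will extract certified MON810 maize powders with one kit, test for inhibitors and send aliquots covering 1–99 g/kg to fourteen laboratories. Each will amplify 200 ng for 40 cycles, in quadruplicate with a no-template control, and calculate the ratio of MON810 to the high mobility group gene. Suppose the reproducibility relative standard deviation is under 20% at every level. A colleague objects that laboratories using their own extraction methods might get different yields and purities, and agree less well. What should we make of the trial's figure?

I start with what differs among the fourteen laboratories. They have their own operators, instruments, pipettes and threshold settings, but they share the DNA. Those differences are the ones the trial set out to measure.

Would separate extractions add variation? They could. Yield alone should largely cancel, because the input is fixed and both targets come from the same DNA. Inhibitors or fragmentation might affect the two assays unequally, though, and methods might recover embryo and endosperm DNA differently. I wouldn't assume those errors cancel. But to undermine this figure they would have to vary among laboratories within this trial, and a common extract prevents that. Any bias from the organiser's kit is shared, so it could affect trueness without appreciably changing agreement.

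I also wonder whether the lowest level has enough copies for the result to be credible. Roughly 73,000 maize genome copies in 200 ng give about 30–40 MON810 copies per well at 1 g/kg. Allowing for unread droplets, four wells count around 80–90, for a sampling error near 11%. Reproducibility below 20% is therefore plausible even there.

I would accept the figure as showing that laboratories running this droplet digital PCR method on a given DNA solution agree with a relative standard deviation under 20% across 1–99 g/kg. The colleague may well be right about the whole procedure starting from flour, but that is a separate question, requiring a trial that distributes powders. The report should state that extraction was centralised, and its conclusion stands.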